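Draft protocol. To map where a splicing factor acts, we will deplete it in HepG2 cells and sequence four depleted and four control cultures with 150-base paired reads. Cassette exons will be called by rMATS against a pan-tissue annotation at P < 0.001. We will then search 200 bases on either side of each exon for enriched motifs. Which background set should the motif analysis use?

Comments. Before choosing a background, consider that the foreground inherits its structures from a reference and not from these cells. A test of change takes such structures on trust. One that is absent may pass, probably because parts of it coincide with something present and changing.

Since rMATS makes its templates from annotation, isoforms from other tissues can add many significant calls, both genuine and nonexistent. Your cutoff won't remove all of the latter. You would then be searching beside splice sites that HepG2 may never use, which could dilute or distort a motif. Both sets need evidence for inclusion and for skipping, although the following filter is itself unvalidated.

1. Analyse the same alignments with the pan-tissue annotation and with one limited to isoforms supported in either condition.
2. Match events by coordinates, and flag calls exclusive to the larger annotation for inspection.
3. With conditions pooled, require split reads on the skipping junction and on each inclusion junction separately. A summed inclusion count can conceal an empty junction.
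4. Use the significant exons that pass as the foreground, including flagged ones.
5. Draw the background from unchanged exons of similar expression that pass the same check.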